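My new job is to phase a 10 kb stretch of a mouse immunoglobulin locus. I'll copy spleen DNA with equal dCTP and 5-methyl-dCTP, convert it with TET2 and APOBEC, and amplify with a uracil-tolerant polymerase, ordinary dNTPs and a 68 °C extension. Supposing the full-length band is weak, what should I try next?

I'd be amplifying a long, rewritten template under conditions meant for natural DNA. Such a template may have different requirements, and without a known mechanism, a plausible adjustment deserves less trust than one known to help.

My instinct would be cooler extension, since conversion leaves the DNA AT-rich. But I can't assume that works, and could exhaust the sample on gradients before wrongly blaming the locus.

My first move will be to put 5-methyl-dCTP into the second PCR as well. It can rescue converted human templates of this length, though nobody knows why, and mouse needs checking. I'll use 100 µM with 100 µM dCTP and 200 µM each of the rest, beside an ordinary-dNTP tube. It pairs with G, so my patterns will survive. If the yield stays poor, I'll vary the methylated fraction, and only then the extension temperature.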